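One hour after stimulating heart cells, you can see that blocking protein synthesis has held certain transcripts down. At two hours they have caught up, probably because of stress signalling and missing feedback repressors. Measure only then, and you'll wrongly decide that their induction needs no new protein.

Now consider small clots injected into a rat's brain circulation. They lodge in vessels, yet within a day they can be gone, by a route nobody has established. Search then, and you might think the injection failed. The mechanisms differ, but in each case time has removed the evidence of a real effect.

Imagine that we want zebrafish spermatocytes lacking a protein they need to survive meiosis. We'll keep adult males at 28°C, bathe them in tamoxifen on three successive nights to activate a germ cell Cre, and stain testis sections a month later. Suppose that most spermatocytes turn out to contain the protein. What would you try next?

Before you propose more drug, notice that we would have started a process and looked just once, long afterwards. Anything that came and went would be invisible. Deficient spermatocytes could be our clots, produced successfully and then cleared. Cells that escaped deletion would supply the apparent recovery, like the transcripts catching up. We might abandon a perfectly good fish line.

In mice, spermatocytes can lose a protein within days, with no division to dilute it, and then die unreplaced. The negative fraction peaks early and drops. For fish that is a suspicion, and their faster meiosis argues against borrowing mouse dates. So sample daily for a week, starting when the last bath ends. Stain for the protein, and count spermatocytes per section against tamoxifen-treated controls. If we're right, negative cells should appear and then dwindle. Collect on the first day when most are negative and the population is still largely intact.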